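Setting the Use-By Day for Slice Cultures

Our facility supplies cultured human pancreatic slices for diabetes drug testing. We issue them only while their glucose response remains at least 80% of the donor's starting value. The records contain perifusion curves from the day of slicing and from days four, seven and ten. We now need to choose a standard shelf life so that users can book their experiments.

1. Do not set shelf life from the slicing-day curves. Cutting briefly weakens the glucose response, which lowers the 80% threshold and lets deteriorating cultures pass. Those records cannot be corrected by calculation.
2. Obtain starting values from new donors after about 24 hours in culture, because routine washout alone does not seem to restore secretion. Time delivered slices from receipt, as transport probably has a similar effect.
3. Spend that interval on coated, gas-permeable dishes at 30 °C, changing medium with protease inhibitors every 8–12 hours. Hypoxia or self-digestion could also lower the reference.
4. Perifuse identically at every age. Divide each fraction's insulin by the basal mean and take the area under the curve, checking raw values for leakage.
5. Divide later areas by the same donor's rested area, since donors differ greatly. Choose the last day through which cultures consistently reach 0.8.
6. Initially, test some adjacent slices on the slicing day too. The one-day rest has only modest support, so we should verify its benefit here.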